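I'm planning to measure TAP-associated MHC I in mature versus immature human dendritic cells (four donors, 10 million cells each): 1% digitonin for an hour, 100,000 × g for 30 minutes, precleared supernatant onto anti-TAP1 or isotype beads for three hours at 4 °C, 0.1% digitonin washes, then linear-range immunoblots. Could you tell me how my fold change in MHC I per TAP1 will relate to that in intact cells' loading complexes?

The measured ratio is the cellular MHC I per TAP1, multiplied by the fraction that stays bound and by a blot response factor. The response factor cancels between conditions, and normalizing to recovered TAP1 corrects for differences in its abundance and capture.

Incomplete solubilization could bring down bystander MHC I, particularly as mature cells make more. However, an assumed 1 mL of lysis buffer contains 10 mg of digitonin against roughly 1 mg or less of cellular lipid. The 100,000 × g spin removes residual membrane, and the washes, at about 0.8 mM, remain around or above the critical micelle concentration. Bystanders should therefore be minor. Blotting for an unrelated ER membrane protein would confirm this, which isotype beads alone cannot do.

Dissociation has about five hours in which to act. Digitonin preserves the TAP, tapasin and MHC I associations well, though, and cold and dilution of ATP and peptides largely halt the loading that normally releases MHC I. Equal losses cancel. Even illustrative retentions of 70% and 80% would shift the fold change by only about 13%, whereas hiding a twofold change would require one preparation to retain half as much as the other. Nothing here suggests such a difference.

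The measured fold change should therefore approximate that in the intact cells' loading complexes, in both direction and size, even if absolute occupancy is somewhat underestimated. It represents average MHC I per TAP1 across the recovered pool, rather than the number of complexes per cell or their loading rate.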